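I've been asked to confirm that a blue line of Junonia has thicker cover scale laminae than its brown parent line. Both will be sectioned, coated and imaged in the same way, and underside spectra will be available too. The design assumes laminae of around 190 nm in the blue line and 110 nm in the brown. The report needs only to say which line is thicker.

Do I need to calibrate anything? Junonia spectra can run about 60 nm redder than an ideal film predicts from sections, making fitted thickness roughly 20 nm greater, for reasons still unsettled. Labs differ on this, so if I wanted exact wavelengths, I'd first check spectra against sections on our equipment.

But I only need an ordering. The expected gap is about 80 nm, and both lines get identical handling, so a shared bias cannot reverse it. I'll compare the raw section measurements as usual and report which line is thicker.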